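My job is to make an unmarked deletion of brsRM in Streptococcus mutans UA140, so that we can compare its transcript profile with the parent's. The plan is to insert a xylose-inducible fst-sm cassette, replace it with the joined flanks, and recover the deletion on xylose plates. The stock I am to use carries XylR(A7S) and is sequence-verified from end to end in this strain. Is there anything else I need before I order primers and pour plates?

The A7S label makes me pause, so I should work out when it matters. It matters when the cassette leaves S. mutans. At spxB in S. gordonii DL1, A7S gives essentially no selection, whereas A7T lowers colony counts about a thousandfold. Their equally good behavior in S. mutans gives no warning of that. If I were heading into an unfamiliar strain or site, I would take A7T, sequence it after transfer, and count colonies with and without xylose before trying a replacement.

But my target is brsRM and my host is UA140. Both versions select strongly at exactly that site in exactly that strain. The other worry would be a stray mutation in the cassette, and the full sequence covers that. Building an A7T strain for comparison would cost days and could not change my choice.

So I will keep the A7S stock. I will transform the cassette-bearing intermediate with the joined flanks, plate on 1% (wt/vol) xylose, and confirm the deletion by PCR and sequencing as I would for any edit. The primer order can go in today.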